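Ten microlitres of crushed kidney stone suspension, spread on agar, can grow nothing even though the stone is colonised. After brief hand grinding, the few living organisms probably remain inside coarse pieces, and beating the stone to a slurry can recover them. More generally, a count falls short when surrounding material keeps targets from the detection step.

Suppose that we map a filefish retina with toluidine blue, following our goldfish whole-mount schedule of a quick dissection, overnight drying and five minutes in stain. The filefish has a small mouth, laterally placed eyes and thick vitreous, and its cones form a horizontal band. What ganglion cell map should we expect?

Gel surviving a quick dissection could hide neurons as stone hides microbes, though by keeping dye out, so the cure is to uncover the cells intact. The cones suggest a streak, but we might see only scattered, modest peaks and underrate the fish's vision.

With cresyl violet in triggerfish, vitreous can stick most firmly along the central meridian. Weak staining there probably fragments the streak and cuts its peak two- to threefold, leaving peripheral counts normal. For this fish and dye, that remains a suspicion, to be settled as follows.

1. Reserve spare eyes.
2. Clear the vitreous without scraping, and inspect the meridian again.
3. After staining, compare cell darkness centrally and peripherally.
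4. If the likely streak is faint, prepare a cleaner retina, in which false gaps should close.
5. Accept separate peaks only when they recur in clean, evenly stained retinas.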